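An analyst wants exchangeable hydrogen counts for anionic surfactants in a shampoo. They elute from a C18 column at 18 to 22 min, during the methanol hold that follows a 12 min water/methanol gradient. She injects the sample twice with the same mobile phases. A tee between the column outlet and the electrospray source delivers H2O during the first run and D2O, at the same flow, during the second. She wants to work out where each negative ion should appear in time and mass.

An observed retention time is the time spent in the column plus the transit time to the source. The first term depends on the eluent. When the column itself runs in D2O/MeOD, long-tailed surfactants from the methanol hold can elute up to about 10 min earlier, and their windows must open before the gradient ends.

Here, D2O enters after the column. The separation sees identical solvents in both runs, and equal added flows give equal transit times. Both terms are unchanged, so the expected shift is zero. She should reuse the first run's times with her ordinary tolerance, such as ±0.4 min, checked with a standard.

The mass follows from counting. A neutral molecule with n hydrogens on O, N or S gains n × 1.00628 on full exchange. Ionization removes one deuteron, so [M−D]⁻ lies (n−1) × 1.00628 above the normal ion.

She lists those precursors, isolates about 1 m/z, and confirms pairs by accurate mass and fragments. Ordinary solvent remains present, so she allows for partial exchange, and she distinguishes carbon-13 peaks, 0.0029 Da below one deuterium shift.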